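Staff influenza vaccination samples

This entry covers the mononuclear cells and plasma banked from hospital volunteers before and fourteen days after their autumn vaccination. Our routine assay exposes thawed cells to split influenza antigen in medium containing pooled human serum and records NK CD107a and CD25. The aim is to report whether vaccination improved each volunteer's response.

Pooled serum already contains influenza IgG supporting both markers, so neither changes much between visits.

1. Compare CD107a using paired pre- and post-vaccination plasma on identical baseline cells, which isolates antibody effects. Separate vaccine types, because increases can follow intramuscular vaccination.
2. Compare visits by IFN-γ in intact and protein G-depleted portions of one serum lot, which measures cellular change. CD25 reflects IgG and type I interferon, without detectable IL-2 dependence.
3. Stratify by cytomegalovirus status, because seropositive volunteers boost little.
4. Check the plasma effect's direction locally, because laboratories' findings conflict.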